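A hasty reader takes a high dengue prevalence, estimated from blood counts alone, to mean that a clinic has more dengue. But several such estimators assume that cases, and likewise non-cases, look identical at every site. Other local differences probably get counted as disease, because prevalence is the only thing allowed to change.

**Exercise**

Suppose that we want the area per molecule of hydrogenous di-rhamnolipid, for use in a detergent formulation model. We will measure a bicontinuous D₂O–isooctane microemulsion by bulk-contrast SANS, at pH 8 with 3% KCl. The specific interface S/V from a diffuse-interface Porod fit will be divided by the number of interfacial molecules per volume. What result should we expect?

**Solution**

This calculation also takes a structure on trust, and departures from a trusted structure reappear as changes in the estimates. The single blurred oil–water step corresponds to the identical patients. The unmodelled difference is probably a layer of hydrated sugar, which adds high-q scattering. Expect too small a roughness t and too large an area per molecule, making the surfactant seem more economical than it is.

With salt, this surfactant's S/V runs roughly a quarter above the geometric expectation. Without salt, there may be no valid Porod region. Fix the background independently and check that q⁴exp(q²t²)I levels off with q. Take the period d from the peak and compare S/V with the model-dependent 14φ(1−φ)/d, where φ is the oil fraction. Call the molecular area apparent if there is a plateau, and withhold the Porod value if there isn't.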